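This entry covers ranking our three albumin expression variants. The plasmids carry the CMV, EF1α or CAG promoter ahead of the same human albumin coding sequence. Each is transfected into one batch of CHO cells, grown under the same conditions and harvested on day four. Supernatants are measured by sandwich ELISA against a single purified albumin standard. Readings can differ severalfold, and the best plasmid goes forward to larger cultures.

1. Confirm what differs between constructs. Separate standards matter when the proteins differ, because variants can be detected unequally after capture despite similar antibody affinities. Here only the promoter changes, so every culture secretes the same protein.
2. Read all supernatants against the one albumin curve, using a four-parameter logistic fit. The same analyte in the same medium responds alike.
3. Multiply in-range readings by their dilution factors and average replicate transfections, since transfection efficiency varies.
4. Advance the plasmid with the highest titre, because the differences reflect the amount of albumin secreted.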